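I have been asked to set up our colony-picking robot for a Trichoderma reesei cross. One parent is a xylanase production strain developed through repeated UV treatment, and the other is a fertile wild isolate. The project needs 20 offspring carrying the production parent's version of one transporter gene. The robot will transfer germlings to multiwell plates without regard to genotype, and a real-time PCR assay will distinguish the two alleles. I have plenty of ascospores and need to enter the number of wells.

Forty wells would be the textbook answer, but I should start with the pedigree. Repeated mutagenesis can leave translocations and harmful mutations that kill some meiotic products. If my allele is linked to one of these, it may be scarce among living offspring. However impartial the robot is, it cannot pick a spore that never germinated.

What I need most is the carrier fraction, p, among unselected viable progeny of this pair. I have no counts, so I will genotype a pilot of 50–100 isolates. It may come out at one half, but I cannot know that beforehand. If there is no time for a pilot, I will use a pessimistic fraction and freeze spare ascospores. Genotypes from our best enzyme producers would be no substitute, since an allele can be enriched there while remaining uncommon overall.

With p in hand, I expect to type 20/p isolates. For about 95% assurance, I want the smallest n for which np − 1.645√(np(1−p)) ≥ k − 0.5, with k equal to 20. Supposing p were 0.30, that would mean about 67 on average and 89 for assurance. I will redo the sum at the lower confidence limit, which would give 136 if that limit were 0.20. Then I will divide by the share of picks that establish to get the number of wells.

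I must also keep the instrument from adding its own skew. I will put about 30 ascospores on each water-agar plate, where stray conidia barely develop, and allow at least 48 hours at 30°C. Every germling on a plate I use gets transferred, by hand if the camera misses small ones.

Finally, I will run the PCR with both parents as controls, and use fertile testers of both mating types for any strains destined for crossing. I will compare the carrier fraction and its binomial interval with my planning value.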